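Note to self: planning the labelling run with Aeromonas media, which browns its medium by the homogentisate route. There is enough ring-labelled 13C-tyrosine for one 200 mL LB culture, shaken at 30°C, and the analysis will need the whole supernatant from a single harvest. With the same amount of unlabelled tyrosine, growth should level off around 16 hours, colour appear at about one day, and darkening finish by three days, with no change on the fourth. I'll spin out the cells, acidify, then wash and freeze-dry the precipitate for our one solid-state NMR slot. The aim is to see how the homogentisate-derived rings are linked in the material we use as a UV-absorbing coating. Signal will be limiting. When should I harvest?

Start with what the culture is doing at each stage. Growth levels off around sixteen hours, but colour only appears at about one day. The cells release homogentisate, which then oxidises and polymerises in the shaken medium, so pigment formation runs well behind growth. Harvesting when growth stops would leave much of your label in small molecules that acid will not bring down.

Next, consider what the spectrometer needs. You have one culture, one slot and limited signal, so you want as much labelled carbon in the precipitate as possible. Darkening continues until day three and then stops. Colour is an imperfect measure of recoverable polymer, but it is a sensible guide, and it gives no reason to expect more on day four.

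Could waiting spoil the chemistry? Continued oxidation might alter linkages or open some rings, which would matter if you wanted the first coupling products. You want the structure of the coating material, however, and nothing you describe suggests that this is an immature pigment. Those later reactions are part of making it.

Older cultures can also release protein and other debris that precipitate in acid. That could take up rotor space, but its carbon should be mostly at natural abundance, while your rings are enriched. Some labelled tyrosine will enter protein, although most of that should leave with the cells, and an early harvest would sacrifice pigment to avoid an uncertain background. Unlabelled tyrosine from LB will dilute the label too, but changing the harvest time is unlikely to cure that.

Harvest the whole culture at three days, about 72 hours. I am fairly confident in this timing, since the labelled tyrosine should behave like the unlabelled, though adequate signal remains an expectation. As your one precaution, keep the acidified liquid until you have seen a dark pellet and a much paler supernatant, so that incomplete precipitation cannot cost you the label.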